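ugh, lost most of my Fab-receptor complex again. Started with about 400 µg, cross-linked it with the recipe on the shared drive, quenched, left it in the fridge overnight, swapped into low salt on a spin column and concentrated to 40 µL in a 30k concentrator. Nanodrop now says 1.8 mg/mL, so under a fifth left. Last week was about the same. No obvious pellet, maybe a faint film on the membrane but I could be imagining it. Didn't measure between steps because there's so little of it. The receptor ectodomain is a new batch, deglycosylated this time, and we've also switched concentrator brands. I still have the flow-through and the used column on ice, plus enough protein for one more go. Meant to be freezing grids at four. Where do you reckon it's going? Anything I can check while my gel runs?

My best bet is the concentrator, with aggregated complex coating the membrane. Deglycosylation and low salt can both reduce solubility, and the new membrane may be stickier. Next come aggregates formed during cross-linking or overnight and trapped in the spin column, then a leaking concentrator.

While the gel runs:

- Rinse the membrane with 30 µL of buffer containing 300 mM NaCl, soak for ten minutes, pipette gently and read it. Protein there implicates the concentrator, though a blank won't exclude stuck material.
- Spin the same buffer through the used column and read that too.
- Read the flow-through against matching buffer and multiply by its volume. A leak should account for much of the missing 330 µg.
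- Check your sample at 320 to 340 nm, where a raised baseline suggests aggregates.

Material stuck in the gel wells would point to excessive cross-linking. If the shared recipe uses 1% formaldehyde, which can aggregate concentrated purified protein within minutes, run an unheated lane too, since boiling reverses those links, and use up to 1 mM BS3 instead next time.

If the band looks right, freeze at four. Your 40 µL covers about a dozen grids, and 1.8 mg/mL is a reasonable starting concentration. Spin it hard for ten minutes first.

Save the remaining protein until you've seen those grids. Next time, keep 150 mM NaCl, exchange straight after quenching, and use the old concentrator brand in short spins, mixing between them. Measure at every step, since each reading costs only 1 to 2 µL. If the Fab binds tightly, try skipping cross-linking altogether.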